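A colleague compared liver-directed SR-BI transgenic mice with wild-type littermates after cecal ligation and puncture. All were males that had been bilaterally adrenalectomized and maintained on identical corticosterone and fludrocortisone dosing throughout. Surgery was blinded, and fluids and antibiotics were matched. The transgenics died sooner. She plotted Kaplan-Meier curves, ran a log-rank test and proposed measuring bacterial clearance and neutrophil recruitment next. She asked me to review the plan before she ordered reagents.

My review began with the usual concern about these mice. Extra SR-BI in the liver can almost empty the adrenal lipid stores, probably by diverting HDL cholesterol, even when the glands barely express the transgene. The animals then make too little corticosterone during sepsis, and their deaths can look like an immune defect. With intact mice, I would ask for adrenal staining, septic hormone levels, and steroid and vehicle arms in each genotype, with rescue judged within genotype.

Her mice, however, had no adrenals, and both groups received the same hormone supply. A difference in adrenal reserve therefore could not have produced the survival gap. There was no cortex to stain, and a vehicle arm would merely have withdrawn essential support from both groups.

I told her that the survival curves and log-rank test were the right analysis, and that they describe the genotype's effect under fixed steroid support. Bacterial counts and neutrophil recruitment were sensible next measurements for finding out whether that effect is immune. She ordered the reagents and went ahead as planned.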